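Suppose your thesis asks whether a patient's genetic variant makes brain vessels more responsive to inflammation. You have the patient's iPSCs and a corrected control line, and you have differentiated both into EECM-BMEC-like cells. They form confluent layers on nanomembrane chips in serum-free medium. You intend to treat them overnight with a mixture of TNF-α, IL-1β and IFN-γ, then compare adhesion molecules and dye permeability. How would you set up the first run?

Start in picograms. The familiar 1 to 10 ng/ml from other endothelia can be a hundredfold too much or worse, and two ruined monolayers will tell you little about genotype. With these cells, expect about 10 pg/ml of each cytokine to activate, 25 to disrupt most barriers, and 50 to 100 to cost you cells. The reason for that sensitivity is untested, and the figures rest on a single line and platform.

So give each of your lines its own series of 0, 1, 10, 25, 50 and 100 pg/ml. Use your real medium and one fixed exposure between 16 and 20 hours. Always dose the apical side, since the side can change the response.

Next comes the step you must never skip. Before any assay or fixative, examine the entire living membrane under phase contrast. Write down whether gaps are smaller or larger than a cell. If you first meet a hole after staining, you will blame your pipetting.

Even a handsome layer can leak, so let lucifer yellow cross for an hour. Calculate Ps = Ct·V/(Ci·t·A). That is collected concentration times collected volume, divided by input concentration, time and membrane area. Remove the membrane's contribution with 1/Pe = 1/Ps − 1/Pm, taking Pm from coated chips without cells.

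In units of 10⁻³ cm/min, call Pe up to 0.6 tight, between 0.6 and 1.5 leaky, and anything higher disrupted. Check that untreated chips fall near 0.4. Report those too damaged to measure, or your more fragile line will look healthier than it is.

Then stain ICAM-1, divide by each line's same-day untreated signal, and count nuclei. You want more ICAM-1 with the cells still present.

Finally, choose a shared dose. Begin near 10 pg/ml to compare activation, or near 25 to compare barrier failure, and adjust to what your pilots show.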